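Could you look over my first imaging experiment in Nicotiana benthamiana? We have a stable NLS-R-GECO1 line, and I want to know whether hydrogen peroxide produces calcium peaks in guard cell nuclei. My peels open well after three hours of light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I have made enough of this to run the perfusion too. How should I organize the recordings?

Make a second bottle for perfusion, identical except that it lacks CaCl₂. In Arabidopsis guard cells, 20 µM calcium can set off repeated nuclear fluctuations despite the 50 mM KCl. If yours behave similarly, you would credit peroxide with peaks caused by the buffer.

The evidence is narrow and may not extend to Nicotiana, so begin by imaging untreated peels in each solution for a whole run, including a mock switch. Look for flat traces without calcium. If they wander, check for carryover and focus drift.

For the experiment, keep opening stomata in your complete recipe. Move to the second bottle shortly before imaging, since long withdrawal could weaken responses. Collect five minutes of baseline at ten-second intervals, then give peroxide in that same solution for 45 minutes. End with five minutes of 100 mM CaCl₂ to verify the sensor.

Express each trace as (F − F₀)/F₀, using the baseline mean as F₀, and report peak counts and area. Before trusting a negative result, test peroxide with calcium restored against restoration alone.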